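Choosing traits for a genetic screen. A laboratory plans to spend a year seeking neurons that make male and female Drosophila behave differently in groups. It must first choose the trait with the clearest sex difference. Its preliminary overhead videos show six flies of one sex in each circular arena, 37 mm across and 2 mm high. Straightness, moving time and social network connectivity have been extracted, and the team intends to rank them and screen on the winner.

Establish the ranking at 3 mm of internal height before committing to the screen. A 2 mm ceiling allows walking, but makes paths less straight, increases movement in the centre and reduces interaction partners. Expect locomotion to shift nearly half as much again in females as in males, probably because females are bigger. Social behaviour shifts by broadly similar amounts in both. Identical arenas can thus promote the wrong trait, and the screen might recover lines that alter responses to confinement.

1. Record both sexes at 3 mm. Do not compromise on an untested 2.5 mm to reduce identity swaps. Hold fly number constant, since encounters increase turning. Use even visible light, since dim red light fragments walking and reduces interactions.

2. Put one sex, genotype and treatment in each arena. Average over its flies and count the video as one observation. These averages largely tolerate swaps, so little is gained by sacrificing headroom. Check every candidate trait against a few manually corrected videos. Mixed groups and questions about individuals still need correction.

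3. Score edge and centre separately. Divide them where the occupancy peak beside the wall ends, roughly 3 mm inward here. Central moving time and spacing can change while whole-arena values appear steady.

4. If another height is necessary, or some lines are unusually large, pilot each group at two heights with independent replicates. For each metric, calculate d = (mean at lower height − mean at greater height) / the larger standard deviation. Regress female d on male d, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity. Inspect d too, especially for straightness and central movement, taking magnitudes of 0.2 as small and 0.8 as large.

5. Rank the sex differences from the new recordings and choose the screening trait.

Support for 3 mm is limited to two heights and one strain. It may still confine flies, while taller arenas may add parallax. Step 4 lets a laboratory check its own stocks.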